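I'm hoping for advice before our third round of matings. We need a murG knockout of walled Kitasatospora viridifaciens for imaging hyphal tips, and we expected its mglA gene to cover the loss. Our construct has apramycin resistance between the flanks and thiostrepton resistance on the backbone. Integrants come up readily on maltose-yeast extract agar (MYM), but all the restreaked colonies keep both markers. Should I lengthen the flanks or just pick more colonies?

Change the medium first. Your integrants show that delivery works, but they still have murG. It is lost at the second crossover, and those new mutants can be unrecoverable on MYM despite MglA. Once established, they grow normally on that same agar.

Repeat the mating and selection at 30°C on L-phase medium (LPMA), which has 20% sucrose. Overlay after about 20 hours with nalidixic acid and 50 µg/mL apramycin, and allow one to two weeks. Most importantly, do every restreak and the screen for apramycin-resistant, thiostrepton-sensitive colonies on LPMA too.

Use sensitive PCR to rule out a surviving murG copy among the multiple chromosomes. Then put confirmed isolates straight onto MYM, because lingering on sucrose can select variants that proliferate without walls. Verify that they form hyphae, and image several independent mutants beside the parent.

Nobody can promise you a recovery frequency, as the evidence is qualitative and the mechanism is unsettled. Carry a MYM selection alongside, ideally with a dispensable gene knockout, to check the effect yourself.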